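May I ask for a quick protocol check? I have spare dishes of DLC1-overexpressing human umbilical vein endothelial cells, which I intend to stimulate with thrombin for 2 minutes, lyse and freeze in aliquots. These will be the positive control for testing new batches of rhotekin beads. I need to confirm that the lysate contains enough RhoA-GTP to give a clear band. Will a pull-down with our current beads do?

Your product is the lysate itself, so it does not matter which cells or membranes supplied its RhoA-GTP. Pull-downs mislead when you ask whether DLC1 inhibits Rho in these cells, because they miss its block of the thrombin response at the basal membrane. That question needs live sensor imaging, whereas yours concerns what beads can capture. Lyse cold, clear quickly and snap-freeze single-use aliquots. Thaw one and run your usual pull-down beside a GDP-loaded negative control, blotting for RhoA. If the band clearly exceeds that background, adopt the batch as your positive control.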